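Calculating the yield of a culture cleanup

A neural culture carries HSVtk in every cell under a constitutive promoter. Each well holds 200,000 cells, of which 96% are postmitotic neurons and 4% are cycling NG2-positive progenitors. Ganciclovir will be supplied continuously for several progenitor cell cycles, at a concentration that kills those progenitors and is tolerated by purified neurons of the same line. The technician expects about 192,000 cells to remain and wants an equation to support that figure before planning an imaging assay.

A hasty analogy with NG2 glia in the rat brain would predict an almost empty well, and it would be wrong. The technician's estimate follows from the way the drug acts.

1. Identify the vulnerable cells. HSVtk begins converting ganciclovir into a form that disrupts DNA replication. Death therefore falls mainly on cells that both express the enzyme and divide during exposure.

2. Divide up the starting population. Let N be the cell count and f the fraction already cycling. There are Nf cycling cells and N(1 − f) others.

3. Allow for recruitment. Let r be the fraction of those others that begin dividing while the drug is present. If exposure kills essentially all dividing cells, the number surviving is S = N(1 − f)(1 − r).

4. Decide whether r matters, since it can dominate the answer. In the hippocampus of NG2-HSVtk rats, resting NG2 glia divide to replace lost neighbors. Under continuous high ventricular dosing, r appears to approach one, and over 99% can disappear in two days despite a tiny f. Here, the noncycling cells are postmitotic neurons. They do not divide to fill vacancies, so r is zero.

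5. Calculate as usual. The equation reduces to S = N(1 − f), giving 200,000 × 0.96 = 192,000 cells. Faster division among the progenitors would not change that endpoint, because all 8,000 are already counted as lost.

6. Check the prediction. Results with HSVtk ablation vary between laboratories, and this equation omits routine culture losses and any transfer of activated drug between touching cells. Count neurons and progenitors in a few treated and vehicle wells. Neuron numbers should be similar, while progenitors should largely disappear from the treated wells.

The technician can plan the assay around roughly 192,000 cells per well.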